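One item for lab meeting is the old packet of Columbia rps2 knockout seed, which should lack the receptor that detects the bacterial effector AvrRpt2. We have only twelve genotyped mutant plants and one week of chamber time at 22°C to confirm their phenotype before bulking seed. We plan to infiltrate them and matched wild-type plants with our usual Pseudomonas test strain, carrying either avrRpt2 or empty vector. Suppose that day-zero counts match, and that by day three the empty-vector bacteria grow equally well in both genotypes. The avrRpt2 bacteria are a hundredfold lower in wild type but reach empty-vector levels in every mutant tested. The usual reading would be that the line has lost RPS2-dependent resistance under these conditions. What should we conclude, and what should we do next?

The question is whether anything other than loss of RPS2-dependent resistance could plausibly give this pattern. Unequal inoculation could produce a difference at day three, but the day-zero counts match. Old seed might give weak plants that support more bacteria of any kind, but the empty-vector strain grows equally well in both genotypes, so general susceptibility does not explain the result.

A failure of the test itself comes next. If the bacteria had lost the avrRpt2 plasmid or could not deliver the effector, the mutants would look susceptible for a trivial reason. However, the same strain is restricted a hundredfold in wild type, which shows that delivery and recognition work. High temperature can weaken this kind of immunity, but 22°C is a normal permissive condition, and the matched wild type responds there. A growth cost of carrying avrRpt2 also fails as an explanation, because that strain reaches empty-vector levels in the mutants.

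An old packet could be mislabeled or mixed, but these plants have been individually genotyped and every one tested behaves alike. Strictly, a second mutation in a gene needed for RPS2 signaling could give the same phenotype. Complementation would matter if a new gene were being assigned a function, but RPS2 is already known to be required for this response in Columbia. The confirmed knockout is enough to account for the result, and nothing observed points to another lesion.

The remaining practical concern is whether testing sacrifices the only seed parents. Infiltrating and sampling a few rosette leaves normally leaves Arabidopsis able to flower and set seed, and the three-day assay fits within the available week, so the twelve plants can serve both purposes.

None of these alternatives holds up, and the usual reading can be accepted with high confidence. Given the supposed results, the line has lost RPS2-dependent resistance to bacteria carrying avrRpt2 under these conditions. The recommendation for lab meeting is to run the assay as planned and, on that outcome, bulk seed from the genotyped plants with no further experiments.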